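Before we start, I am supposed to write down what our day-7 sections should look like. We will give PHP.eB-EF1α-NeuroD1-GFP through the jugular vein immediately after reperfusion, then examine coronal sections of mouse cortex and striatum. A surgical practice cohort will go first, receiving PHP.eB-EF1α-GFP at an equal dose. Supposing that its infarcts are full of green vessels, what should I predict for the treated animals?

Copying the first pattern into my forecast would mean extrapolating across a change of cargo. That assumes expression is settled entirely by the delivery machinery. But the route into an organ is made of responsive cells, and when injury and the delivered gene can both act on them, I can't take the destination for granted.

Here the responsive cells are endothelial. Reasoning alone won't give me the direction, so I have to lean on the modest evidence for this particular construct. Stroke takes the reporter's endothelial share from a few percent to about half, whereas NeuroD1-GFP leaves it around 1% at a week. Whether that reflects altered crossing, silencing, weaker expression or cell loss is unknown. If I promised green vessels, we might take their absence for a bad preparation and discard a good cohort.

My prediction is mostly neurons, with very few labeled vessels. The practice animals cannot tell me where the therapy is expressed, even though capsid and promoter match, so I will ask for a few stroke mice on NeuroD1-GFP itself, under the final protocol. I'll sample on day 3, when roughly a tenth of labeled cells may be endothelial, and again on day 7. Counts of GFP with NeuroD1, CD31, NeuN and GFAP in those brains will set our expectations for the full cohort.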